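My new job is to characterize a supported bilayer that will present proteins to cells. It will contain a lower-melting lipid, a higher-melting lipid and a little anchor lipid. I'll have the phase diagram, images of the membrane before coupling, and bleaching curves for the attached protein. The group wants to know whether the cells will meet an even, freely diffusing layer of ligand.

Normally I'd cite the smooth membrane and full recovery, but the first describes an unfinished surface and the second only says that ligands move. Neutravidin on 70:30 DMPC/DPPC at 37°C recovers all the way and still diffuses more slowly than on fluid lipid. On a wafer, that mixture also acquires tiny features upon coupling, though the imaging is thin. I can't assume my lipids do the same, so I need to look.

First I need a fully fluid reference and some neighbouring compositions, all with the same support, anchor fraction and protein brightness. I'll bleach replicates at working temperature and plot diffusion coefficient and mobile fraction against composition.

Since evenness is part of the question, I also need atomic force images before and after coupling. New features might be gel or clustered protein. Reversible disappearance on warming would favour gel, while similar features on the coated reference would favour clusters.

If either mobility measure trails the reference beyond scatter, I'll move well into the range where both match. I'll promise evenness only if the coated images show it.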